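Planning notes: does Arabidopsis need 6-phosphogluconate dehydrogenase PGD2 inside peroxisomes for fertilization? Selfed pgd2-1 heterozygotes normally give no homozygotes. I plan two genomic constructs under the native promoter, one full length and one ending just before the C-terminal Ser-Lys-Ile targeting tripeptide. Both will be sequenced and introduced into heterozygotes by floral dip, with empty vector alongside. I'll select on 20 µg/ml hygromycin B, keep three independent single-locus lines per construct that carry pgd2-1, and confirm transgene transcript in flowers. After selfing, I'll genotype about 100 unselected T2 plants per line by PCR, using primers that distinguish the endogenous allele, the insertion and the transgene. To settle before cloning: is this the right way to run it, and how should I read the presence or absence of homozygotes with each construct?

What differs between my constructs besides targeting? The deletion could impair catalysis or stability, which matching transcripts wouldn't reveal. The C-terminal region does contribute to the partner subunit's active site, but Ser-Lys-Ile sits at the extreme end, beyond the conserved catalytic portion. Mimicking failed rescue would take a severe loss of function, which seems unlikely. Assaying the truncated protein would be useful support for a negative result.

Could the truncated enzyme enter peroxisomes by pairing with wild-type PGD2? That is possible in heterozygous tissue, but the decisive pollen and embryo sacs are haploid mutants. Any carried-over protein is already insufficient for rescue, so I expect little contribution.

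I would go ahead as planned. With an unlinked, hemizygous, fully rescuing transgene, I expect roughly 11–20 homozygotes per 100 plants, depending on which gametophytes need it, so zero is informative. All should carry the transgene, and empty vector should give none. If only the full-length construct yields homozygotes across lines, I would conclude that PGD2 is needed inside peroxisomes, with reciprocal crosses and silique inspection placing the block at fertilization. If both rescue, the signal is dispensable and cytosolic enzyme probably suffices. If neither does, complementation has failed and says nothing about location.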